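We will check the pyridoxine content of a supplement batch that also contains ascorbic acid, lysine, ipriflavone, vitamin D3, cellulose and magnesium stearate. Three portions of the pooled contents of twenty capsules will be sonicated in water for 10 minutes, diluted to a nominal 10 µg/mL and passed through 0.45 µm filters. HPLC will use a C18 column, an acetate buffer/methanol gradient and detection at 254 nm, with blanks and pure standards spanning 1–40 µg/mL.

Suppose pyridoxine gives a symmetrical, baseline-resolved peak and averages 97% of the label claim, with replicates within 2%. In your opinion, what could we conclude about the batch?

The detector responds to anything absorbing at 254 nm at pyridoxine's retention time, so the first question is whether a capsule containing no pyridoxine could give this peak. Lysine barely absorbs there, and cellulose and magnesium stearate are removed by filtration. Ipriflavone and vitamin D3 absorb, but scarcely dissolve in water and would elute much later. Ascorbic acid is soluble and absorbs strongly, but runs near the solvent front, ahead of pyridoxine. Without pyridoxine, there should be essentially flat baseline at that position.

The other ingredients might instead alter pyridoxine's response, making pure standards misleading. That matters in electrospray mass spectrometry, where compounds compete for ionisation, but dilute absorbances simply add. Pyridoxine's spectrum does depend on pH, yet the mobile phase buffers samples and standards alike once the ascorbic acid has separated. Concealing a real shortfall would take a bias of roughly 10% or more, which is implausible for a resolved, symmetrical peak well within the calibration range.

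The batch can therefore be taken to contain about 97% of its declared pyridoxine on average, consistent with the label, with both expressed on the same basis (free base or hydrochloride). Because the capsules were pooled, the result does not address capsule-to-capsule uniformity or the other ingredients.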